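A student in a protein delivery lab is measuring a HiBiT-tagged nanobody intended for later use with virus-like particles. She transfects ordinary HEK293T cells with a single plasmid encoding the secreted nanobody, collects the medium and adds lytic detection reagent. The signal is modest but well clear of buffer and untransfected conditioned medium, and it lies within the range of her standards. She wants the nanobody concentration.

Question 1. What is the essential calculation?

She should subtract the conditioned medium reading and convert the remainder using blank-corrected HiBiT standards prepared in that medium. She then multiplies by any dilution factor. As usual, the net signal should exceed three standard deviations of the blank and lie in the linear range.

Question 2. When would that blank be inadequate, and is this such a case?

It would be inadequate for samples containing MMLV/VSV-G particles, which can give lytic signal even without a tag. Medium from untransfected cells misses that contribution, so those samples must be judged against untagged particles at equal input. Her cells received only the nanobody plasmid. With no Gag-Pol or VSV-G supplied, they make no such particles, and her blank represents the sample well.

Question 3. Does the modest signal mean she should make untagged particles anyway?

No. Subtracting their signal would remove a background that her sample never had and underestimate the nanobody. She can report the concentration from the controls she already has.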